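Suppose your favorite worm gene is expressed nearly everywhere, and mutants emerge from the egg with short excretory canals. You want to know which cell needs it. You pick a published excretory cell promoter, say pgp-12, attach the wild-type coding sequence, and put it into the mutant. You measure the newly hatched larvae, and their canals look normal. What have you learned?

You have learned that expression wherever that promoter was active is enough. And in embryos, where outgrowth begins, reporters for both pgp-12 and glt-3 light up additional tissues. Your result fits cell autonomy without establishing it. We don't know how often this misleads, because the evidence is just qualitative imaging.

So ask when your gene acts, and watch a reporter for your exact fragment through that period, across the whole embryo. Beautiful larval specificity won't answer the question.

If other cells glow, rescue again with the 785 bases upstream of the T28H11.8 start codon. That driver has been seen only in the excretory cell. It appears at the threefold stage, though, so a negative result may reflect timing.

You can also test necessity. Add a ZF1 degron to the endogenous protein, express ZIF-1 from the clean driver, and confirm loss in that cell alone. Remember that early somatic cells have their own ZIF-1. Always check hatching and canals in tagged animals without the driver, and work in zif-1(gk117) if your protein is needed early.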